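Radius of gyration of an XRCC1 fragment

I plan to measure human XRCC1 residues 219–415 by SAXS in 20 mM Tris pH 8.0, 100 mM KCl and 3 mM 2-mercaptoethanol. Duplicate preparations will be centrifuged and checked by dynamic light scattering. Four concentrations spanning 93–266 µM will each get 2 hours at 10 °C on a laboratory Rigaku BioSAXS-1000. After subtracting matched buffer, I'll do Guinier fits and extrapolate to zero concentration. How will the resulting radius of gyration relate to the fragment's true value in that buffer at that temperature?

The fragment is about 22 kDa, so the series spans roughly 2 to 6 mg/mL, a suitable range for laboratory SAXS. Material removed by centrifugation or lost to surfaces lowers the intensity without changing the radius of gyration of what remains. Light scattering checks for large aggregates, and extrapolation removes weak interparticle effects.

In the capillary, two hours of irradiation could convert some monomer into cross-linked aggregates, and even a few percent could inflate the radius. However, a laboratory source delivers roughly ten thousand times less flux than a synchrotron beamline, so two hours supplies about as many photons as a second or so there, generally over a larger volume. Most radicals form in water, and 20 mM Tris and 3 mM mercaptoethanol should intercept most hydroxyl radicals before they reach protein. The reductant and low temperature also limit disulfide formation and ordinary deterioration. Appreciable damage is therefore unlikely, and comparing early and late frames would reveal any drift.

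After buffer subtraction, the remaining signal comes from the whole fragment, comprising the BRCT1 domain and a substantial flexible linker. Extended conformations depart from the Guinier approximation earlier than compact ones, so fitting too far out underweights them. The resulting underestimate is typically a few percent, and keeping the upper limit of qRg near 1.0 to 1.1 reduces it. For an illustrative radius of 30 Å, that means fitting to about 0.035 Å⁻¹, which leaves a usable interval above the instrument's lower limit of roughly 0.01 Å⁻¹.

The extrapolated radius of gyration should therefore match the true solution value in that buffer at 10 °C within experimental uncertainty, roughly several percent. It represents a root-mean-square average over the fragment's conformations, with the usual small hydration-layer contribution, and no material inflation from the two-hour exposure is expected.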